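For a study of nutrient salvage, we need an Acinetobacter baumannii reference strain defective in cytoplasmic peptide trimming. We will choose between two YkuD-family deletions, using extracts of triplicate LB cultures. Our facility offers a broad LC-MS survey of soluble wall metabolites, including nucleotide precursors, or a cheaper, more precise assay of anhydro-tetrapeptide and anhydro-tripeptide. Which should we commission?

The cheaper assay would certify a strain from salvaged material alone. Salvage resembles whatever was dismantled, so an unusual composition need not mean that the salvage machinery is broken.

In this organism, a wall made without the periplasmic L,D-transpeptidase sheds tetrapeptide-rich fragments. You might adopt that mutant as your reference and base the whole study on cells that trim perfectly well.

Commission the survey, because both transpeptidase loss and cytoplasmic L,D-carboxypeptidase loss raise anhydro-tetrapeptide, whereas only the latter builds up UDP-MurNAc-tetrapeptide. Choose the strain in which that precursor is abundant and the pentapeptide precursor falls. Then confirm that its digested sacculi retain 3-3 cross-links. Finally, remove the AmpG importer from it and from the parent, and analyse cells and medium. The anhydro-tetrapeptide gap should close if you have the right strain.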